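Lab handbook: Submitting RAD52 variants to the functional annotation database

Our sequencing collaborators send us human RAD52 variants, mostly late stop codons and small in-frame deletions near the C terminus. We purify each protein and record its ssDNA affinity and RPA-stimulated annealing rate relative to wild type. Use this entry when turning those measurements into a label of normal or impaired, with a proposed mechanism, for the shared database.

1. Hold any label based on unfractionated protein. C-terminal deletions can increase closed rings at the expense of open ones. Closed rings can bind ssDNA some tenfold less tightly and fail to respond to RPA, mimicking a lost binding site.
2. Profile every batch, including wild type, on Resource S with 0.2–0.6 M NaCl in 25 mM HEPES pH 7.0 plus reductant. SDS-PAGE, intact mass and CD miss the difference, and evidence that both forms occur is mixed across labs.
3. Assign peaks by electron microscopy class averages. Open rings normally elute earlier, but deletions change charge.
4. Pool the forms separately and repeat both assays on matching forms, ideally open. Count ten subunits per open ring and eleven per closed ring so that nominal ring concentrations agree.
5. Annotate defects that disappear as altered ring distribution. Follow persistent defects with a direct binding test, because they suggest an additional role.
6. Do not infer cellular impairment from the distribution alone, since overexpression may itself produce closed rings.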